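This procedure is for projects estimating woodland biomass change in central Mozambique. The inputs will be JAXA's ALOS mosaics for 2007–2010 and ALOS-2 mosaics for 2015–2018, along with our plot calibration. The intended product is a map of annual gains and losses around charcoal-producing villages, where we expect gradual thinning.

Most people would subtract two moisture-corrected mosaics. However, path stripes and sensor offsets of about 1 dB can mimic change, and hands-on experience is that moisture cannot account for all the sensor difference.

1. Cross-calibrate at stable sites, excluding wetlands and steep slopes, so the offset is not counted as biomass.
2. Map annual percentage change in linear power at one hectare for all 16 pairs, to expose unusual years.
3. Segment by acquisition interval within 240 × 90 km windows, to separate paths. Flag segments whose change quartiles, or wooded fraction exceeding the all-pair median, fall outside the window's 10th–90th percentiles.
4. Repeat with one-third window shifts, masking areas flagged by most windows, so no single placement decides.
5. Average each period's backscatter and dates, weighted by surviving pairs, to limit anomalous years. Convert to biomass, subtract, and divide by the interval.
6. Compare with plain averaging and moisture correction, because screening is workable but not demonstrably better. Release the version that best fades path edges and steadies held-out stable sites while keeping clearings.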